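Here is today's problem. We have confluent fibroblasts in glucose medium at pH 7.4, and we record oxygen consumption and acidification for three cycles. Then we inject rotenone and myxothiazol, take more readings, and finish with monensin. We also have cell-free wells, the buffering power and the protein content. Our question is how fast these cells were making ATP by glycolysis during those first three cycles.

Your first instinct is probably to convert acidification to protons, take away the respiratory share, and call the rest glycolysis. Here, that instinct is right.

You might hesitate on seeing monensin. When we estimate maximum capacity from readings taken after respiratory inhibitors and monensin, even sugar-free cells can show an apparent glycolytic rate, and we need matched wells to measure it. But look at which cycles we want. They all precede the first injection. A floor measured after the drugs does not apply to them, and subtracting one would bias our answer downward.

So we carry on. Subtract the cell-free drift from baseline acidification and divide by buffering power. Find mitochondrial oxygen consumption by subtracting the rate left after the inhibitors from the baseline rate. Multiply that by 0.95, the factor for glucose at this pH, and remove the product from total proton production. Count one ATP for each remaining proton and divide by protein. With growth negligible in these confluent cells, you have your basal rate of ATP production from glycolysis to lactate.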